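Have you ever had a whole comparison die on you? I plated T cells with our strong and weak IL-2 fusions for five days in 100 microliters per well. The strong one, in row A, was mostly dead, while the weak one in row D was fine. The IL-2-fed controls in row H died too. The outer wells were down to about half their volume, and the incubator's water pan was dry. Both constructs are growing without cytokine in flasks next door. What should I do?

This looks like evaporation, so rerun it with the same constructs. Losing half the volume roughly doubles the salt concentration, and your IL-2-fed controls died on the edge too. With both flasks growing, there's no reason to blame the strong fusion.

Refill the pan with sterile water and let the humidity recover overnight. Plate fresh cells from the flasks in 200 microliters, using only the inner 60 wells, and fill the perimeter with PBS. Spread triplicates of each condition across different rows, including untransduced cells with and without IL-2.

Check volumes and change half the medium on day 2 or 3, then count live cells on day 5. Leave the old plate out of your analysis, including row D, which may have dried a little too.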